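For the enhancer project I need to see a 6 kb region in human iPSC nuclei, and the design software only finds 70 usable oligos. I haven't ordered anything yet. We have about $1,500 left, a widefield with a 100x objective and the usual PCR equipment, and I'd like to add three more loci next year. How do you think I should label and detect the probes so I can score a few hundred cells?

I'd use SABER-FISH with all 70 oligos. Singly labelled, they would be marginal on a widefield, whereas SABER extends each with repeats that bind many fluorescent imager oligos, typically giving five to ten times more signal.

- Order unlabelled oligos with a shared 3′ SABER primer as a small pool, plus the catalytic hairpin, Bst large fragment polymerase and an ATTO 565 or ATTO 647N imager. Budget roughly $600 to $900, but get quotes.
- Extend at 37°C for 1 to 3 hours, leaving out dGTP. Aim for about 500 nucleotides, check on a gel and column purify.
- Fix cells in 4% formaldehyde, permeabilize, denature at 80°C for 3 minutes in 50% formamide, and hybridize about 1 µg of probe overnight at 42°C. Wash, then add imager at 0.2 to 1 µM for an hour at 37°C.
- Mount in antifade and take stacks at 0.3 µm steps.

Pilot one coverslip beside a no-probe control, looking for two spots in most nuclei. Expect replicated doublets too, since many iPSCs are in S phase. If it's dim, add a round of branching.

Another route is to give the oligos two 35 nt non-genomic flanks and PCR amplify with labelled primers. Denature and hybridize the product with four dual-labelled secondaries (both flank sequences and their reverse complements). Although they can pair in solution, four cover both strands, giving up to five dyes each. This is a plant chromosome method, so it would need its own pilot in iPSCs.

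Alternatively, if you only need the locus's position, tiling 20 to 30 kb with ordinary fluorescent secondaries is simpler, at the cost of resolution.

Give next year's loci different SABER primers, so each needs only its own pool, hairpin and imager.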